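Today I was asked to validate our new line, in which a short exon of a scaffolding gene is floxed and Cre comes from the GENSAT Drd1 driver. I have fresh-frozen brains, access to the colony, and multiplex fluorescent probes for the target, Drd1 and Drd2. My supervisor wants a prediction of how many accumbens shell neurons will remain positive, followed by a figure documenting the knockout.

Half is the tempting prediction, but this driver can remove the transcript from most shell D2 neurons too. I should also plan for only about a quarter of neurons scoring positive, much of that being background. Low adult D1/D2 overlap offers no guarantee, because recombination records every period of Cre expression in a cell's life.

1. I'll process conditional, Cre-negative and, if obtainable, germline-null sections together, all co-labeled for Drd1 and Drd2. This matters most. The conditional's D2 cells are under test and cannot be my normal reference.

2. I'll get the probe's exact boundaries. With such a short exon, it may extend into retained sequence and detect truncated transcripts. RT-PCR across the deletion will show whether those survive.

3. I'll set intensity and dot-count thresholds on the Cre-negative and null sections, then score blind. Accepting a single dot can make about a fifth of null cells positive.

4. Using positive fractions, I'll calculate retention separately for each cell type as (conditional − null) / (Cre-negative − null). Selective deletion should give nearly zero for D1 and nearly 100% for D2. Without a null, I can still detect D2 loss, but can't confidently separate residual expression from background.

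5. If both types lose signal, I won't assign any phenotype to D1 cells alone. A normal Drd2-Cre knockout would argue that D2 loss is insufficient, while leaving open a requirement for combined loss. Deletion restricted to adult D1 cells, validated in the same way, could test that.

The evidence for this problem is narrow and rests on mRNA. Developmental recombination is only a hypothesis, and D2 cells might instead downregulate the gene indirectly. Our allele may prove selective, so I'll give my supervisor both predictions and let these measurements decide.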